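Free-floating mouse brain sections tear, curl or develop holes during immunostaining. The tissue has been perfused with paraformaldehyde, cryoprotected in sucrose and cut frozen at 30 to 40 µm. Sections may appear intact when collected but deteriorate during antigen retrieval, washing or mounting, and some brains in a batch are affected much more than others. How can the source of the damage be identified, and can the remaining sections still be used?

When whole brains differ within a batch, the likeliest cause is underfixation from uneven perfusion. The remaining sections are often usable.

1. Poor fixation gives soft sections that fray with handling, often from brains that looked pink. Refix sections in 4% paraformaldehyde for 20 to 30 minutes, and postfix future brains overnight at 4°C.
2. Incomplete cryoprotection or slow freezing leaves ice crystal holes that enlarge later. These are permanent, so let future brains sink in 30% sucrose and freeze them rapidly.
3. Harsh retrieval causes curling and disintegration. Try citrate, pH 6, at 80°C for 20 to 30 minutes, cooling before handling, or omit it.
4. Rough handling extends small blade nicks. Use a fresh blade, mesh inserts, a soft brush and slow rocking.

To distinguish these, examine unprocessed sections from a good and a bad brain under the microscope. Spongy holes indicate freezing damage, while parallel scores implicate the blade. Then process neighbouring sections with and without refixation and retrieval, checking after each step. Rescue by refixation points to underfixation.

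Mount the most fragile sections on charged slides, dry overnight and stain on the slide, allowing longer antibody incubations. Treat all comparison groups alike, since refixation can reduce signal, and exclude damaged regions from quantification while blind to group.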